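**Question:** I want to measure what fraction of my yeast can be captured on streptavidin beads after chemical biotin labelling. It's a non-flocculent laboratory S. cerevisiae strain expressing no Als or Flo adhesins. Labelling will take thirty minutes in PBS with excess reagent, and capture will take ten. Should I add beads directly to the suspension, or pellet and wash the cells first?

**Best answer:** Spinning live cells immediately before a binding assay is worth thinking about, because handling can change how they behave. Yeast displaying Als5p can bind about 1.7 times as well after a single spin and gentle resuspension, probably because force clusters that adhesin. Measuring their normal adhesion calls for sampling a buffered culture directly.

That effect needs a force-responsive adhesin contributing to capture. Your strain lacks those proteins, and attaches through biotin that you have chemically coupled to its surface. Centrifugation cannot add more of that label.

Take the second option and wash as usual, since leftover biotin reagent would compete for the streptavidin. Quench the reaction with glycine, pellet the cells, and wash three times in PBS. Then resuspend them evenly, add the beads, and count the captured fraction.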